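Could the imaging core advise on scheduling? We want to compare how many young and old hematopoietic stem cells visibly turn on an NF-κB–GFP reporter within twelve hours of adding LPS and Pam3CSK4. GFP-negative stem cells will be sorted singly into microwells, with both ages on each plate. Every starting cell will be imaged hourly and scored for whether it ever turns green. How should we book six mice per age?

Day-to-day lamp variation won't bias the comparison, since both ages share each plate. We do pause over positive fractions, because a state that empties quickly looks uncommon. The closed form of the bacterial DNA clamp ParB is barely seen in cells, probably for that reason. In marrow, old stem cells can likewise look less active while signaling more, possibly in part because activated cells differentiate out of the gate.

That requires a way to drop out of the count, and your design has none. Each cell is enrolled before stimulation and keeps its score whatever it becomes, so the simple fraction answers your question about visible induction. Book three overnight sessions of about fourteen hours, including setup, with two young and two old mice in each, and report responders over starting cells for each mouse.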